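Otoacoustic emissions, faint sounds made by the inner ear, are meant to report on its outer hair cells. I read that old mice can keep nearly youthful emissions at lower frequencies with many of those cells gone. Perhaps survivors suffice, or distant cells contribute. Either way, a well-preserved output needn't mean a well-preserved source.

Now for my next job.

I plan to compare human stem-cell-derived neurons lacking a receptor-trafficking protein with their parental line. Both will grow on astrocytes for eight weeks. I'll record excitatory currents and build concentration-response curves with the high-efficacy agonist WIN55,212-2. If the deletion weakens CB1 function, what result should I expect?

I'd like to predict a shifted curve, but I could get two identical ones. WIN inhibition is my equivalent of the emissions, an output that may outlast much of its source, probably because WIN needs few receptors. I would then dismiss a protein that matters. And where the ear calls for counting cells, I need a functional test, since receptors can be present but poorly coupled.

In hippocampal cultures, CB1 impairment can nearly wipe out endocannabinoid signaling without moving WIN's EC50 or maximum. Labs disagree, and for human neurons I can only suspect it. I'll check both lines with the endocannabinoid 2-AG, starting at 0.1–10 µM, and the partial agonist THC, at 0.01–1 µM, stimulating at 0.1 Hz. A concealed defect should appear as a higher 2-AG EC50 and a lower THC maximum.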